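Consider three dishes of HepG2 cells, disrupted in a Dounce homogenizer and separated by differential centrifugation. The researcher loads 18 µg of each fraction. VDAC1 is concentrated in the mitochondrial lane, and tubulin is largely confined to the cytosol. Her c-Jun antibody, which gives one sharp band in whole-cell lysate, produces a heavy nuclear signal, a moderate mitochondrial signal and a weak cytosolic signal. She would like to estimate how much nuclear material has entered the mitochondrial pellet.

The only nuclear marker here is c-Jun, which, along with Jun-D, also localizes to mitochondria in HepG2 cells. Even a clean pellet could give this pattern. Nor can the signal be corrected by subtraction, because the protein's mitochondrial share is unknown. She should rerun the fractions at equal loading and detect the structural chromatin protein histone H3. Provided nuclear H3 is strong, little or no mitochondrial H3 on prolonged exposure indicates negligible carryover, regardless of c-Jun. An obvious H3 band calls for another low-speed spin or gentler disruption.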